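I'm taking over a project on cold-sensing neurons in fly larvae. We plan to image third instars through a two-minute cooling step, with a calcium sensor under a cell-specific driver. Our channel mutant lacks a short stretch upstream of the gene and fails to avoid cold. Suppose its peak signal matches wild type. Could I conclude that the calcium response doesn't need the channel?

What bothers me is that the evidence for "off" is a damaged control region and a phenotype. Neither measures what's left in the cell, and a gene assumed shut can supply plenty of product. I remember that a tetracycline-controlled switch, well behaved in E. coli, can be nearly fully active without inducer in Pseudomonas putida, possibly for want of repressor. Comparing "on" with "off" then shows almost nothing.

My wild type and mutant could be just such a pair, and I'd acquit a channel that matters. I can't know that for these larvae, but worms give a precedent. AFD's late CO2 rise is stronger in the promoter mutant tax-2(p694) and missing in the null ot25. The cause is unknown, and both retain some response.

So I couldn't conclude it yet. I'll image a coding null alongside, scoring cooling onset, the sustained period and rewarming separately, since one surviving peak could hide a lost phase. The worm null also dims its gcy-8-driven sensor, so I'll check baseline brightness, lengthen exposures with matched controls if needed, and confirm that a normal-sized change would clear the noise.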